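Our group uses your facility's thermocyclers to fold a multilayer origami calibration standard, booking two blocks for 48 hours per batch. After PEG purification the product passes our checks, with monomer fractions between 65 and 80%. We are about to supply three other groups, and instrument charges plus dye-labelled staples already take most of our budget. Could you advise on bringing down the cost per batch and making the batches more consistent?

I'd shorten the fold first. Multilayer origami often folds within hours in a narrow temperature window, and further warm time can add multimers.

1. Find your window by following 350 nm scattering in a fluorometer, cooling from 67 °C at 30 minutes per degree. Anneal only where intensity rises sharply, long enough to plateau. Alternatively, use a gradient block to test 2 to 4 hour holds between 45 and 65 °C. Start either program with 15 minutes at 67 °C and finish by cooling quickly to 4 °C. Compare with your current product by gel and imaging, falling back on an overnight ramp through the best range.
2. Titrate dye-labelled staples down to two- or threefold excess over scaffold, checking brightness as well as monomer fraction. If you use many, one labelled oligo binding common handles is cheaper, provided the altered dye position is acceptable.
3. Aliquot one large staple pool, keep one scaffold lot, and fix the magnesium concentration and PEG resuspension time. Gels before and after PEG will show where variation enters.
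4. Fill one block completely, pool the product, and test each lot against a retained reference before distributing aliquots.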